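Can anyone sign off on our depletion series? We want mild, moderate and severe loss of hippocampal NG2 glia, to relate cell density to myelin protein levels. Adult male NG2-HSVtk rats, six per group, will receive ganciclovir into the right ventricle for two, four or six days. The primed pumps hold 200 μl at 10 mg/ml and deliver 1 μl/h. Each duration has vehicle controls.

Best answer: People will ask about the pumps running dry, but six days uses only 144 μl. I'd question the idea that loss accumulates slowly with time. That works when cells become vulnerable at a low, fixed rate. When every death encourages survivors to enter the vulnerable state, the decline can finish before the first sample.

Here that state is division. Few NG2 glia are in it initially, but they divide to fill gaps, probably fast enough to expose virtually all of them to the drug. Your three groups could then differ in time spent without glia, and you'd mistake that for an effect of density.

Predict about 85% depletion at one day and better than 99% at two, so even your "mild" group may be fully ablated. Secondary neuronal loss can also be substantial by then. This hasn't been consistent across labs, so check with a pilot before committing the cohort. Sample at 6, 12, 24 and 48 hours, and count NG2/Olig2 double-positive cells on each side separately. Include a lower dose with early sampling, since a week at 0.5 mg/ml can also remove nearly everything. Then define your three groups by measured survival.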